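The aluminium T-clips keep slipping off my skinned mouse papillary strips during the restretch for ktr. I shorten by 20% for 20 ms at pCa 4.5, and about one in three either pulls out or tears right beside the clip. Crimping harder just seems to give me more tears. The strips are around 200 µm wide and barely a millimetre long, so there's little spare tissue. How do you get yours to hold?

Fix the ends with glutaraldehyde before clipping. That gives the foil something tough to grip, whereas harder crimping just cuts soft tissue.

1. Pin the relaxed strip and apply a tiny amount of about 2 to 4% glutaraldehyde in 30 to 50% glycerol to the last 150 µm of each end. Add toluidine blue so you can see any spread.
2. After about 30 seconds, rinse well with relaxing solution, flushing away from the middle. Practise on offcuts first.
3. Fold burr-free clips snugly over the fixed tissue only, and align the hooks so that neither corner takes all the load.
4. Measure the unfixed length and base your 20% step on that.

Check the motor trace too, because restretch overshoot can tear even well-mounted strips. If it rings, ramp the return over 1 to 2 ms. You can also try a 15% release, provided force still falls to zero and ktr is unchanged. Cut along the fibres and keep time at pCa 4.5 short.

If you can't keep fixative out of the middle, switch to small steel troughs, with each end held under a piece of 4-0 monofilament tied down with 10-0 loops. They suit very short preparations.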